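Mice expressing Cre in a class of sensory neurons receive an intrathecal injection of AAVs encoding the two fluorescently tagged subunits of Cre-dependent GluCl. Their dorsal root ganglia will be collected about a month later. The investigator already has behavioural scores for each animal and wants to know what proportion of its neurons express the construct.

**Question 1. What should be detected, and why?**

Detect the tags' mRNA by amplified in situ hybridisation, such as RNAscope with an eGFP probe checked against both tags. Immunostaining is tempting, but each neuron may hold too little tagged channel to stand out from its neighbours. Counts then shift with the cutoff and probably run low. Evidence for this is qualitative, so antibodies remain an option if a pilot gives distinct positives that agree with hybridisation on adjacent sections.

**Question 2. How do images become a proportion?**

Process matching sections with a negative-control probe, verify RNA quality with a positive-control probe, and keep imaging settings constant. Outline roughly 300 or more neurons per mouse using a neuronal costain. Divide the number brighter than the negative-probe mean plus two standard deviations by the number outlined. This measures transcript for either subunit and does not establish functional channels.

**Question 3. Which animals reveal expression without Cre?**

Use Cre-negative mice given the same viruses, scored identically. Uninjected mice carry no vector, so they cannot reveal leak.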